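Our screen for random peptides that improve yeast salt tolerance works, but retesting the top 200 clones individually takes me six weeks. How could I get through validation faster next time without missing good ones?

I would retest all 200 as one pool in fresh cells, then test only the best 20 to 30 individually. Expect three to four weeks, depending on sequencing turnaround, with much less bench work.

1. Pool the hits in equal amounts, recover the plasmids through E. coli, and transform the parent strain. This leaves behind host mutations, a common source of false salt tolerance. If your hits come from sequencing, order them as an oligo pool, and include borderline candidates since they cost little extra.
2. Add 10 to 20 neutral inserts to define the noise, plus a confirmed peptide from this screen as a positive control.
3. Compete three independent transformant pools without salt, at the screening concentration, and at a milder one. Run 15 to 20 generations, transferring at least 1,000 cells per clone. Include an uninduced arm if your promoter allows it.
4. Sequence the start, middle and end at about 500 reads per clone. Rank by enrichment relative to the neutral inserts, using the salt-free arm to separate tolerance from generally faster growth.
5. Confirm the leaders with growth curves on three fresh transformants each. Add stop codon versions of the finalists to check that the peptide is responsible.

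To avoid losing good ones, advance anything convincing at either salt concentration, and treat clones with too few starting reads as untested. Run your existing 200 through the pool once, because you already know their results and can set a cutoff that keeps the real winners.

If sequencing is slow, or you suspect secreted peptides that help neighboring cells, use arrays instead. Transform in 96-well format and pin quadruplicates onto salt agar, or run plate reader curves if the effects are small. Randomize positions and fill the borders with controls, since edge effects can mimic tolerance.

Whichever route you take, sequence the inserts first, as duplicates may shrink your list considerably. Group long peptides that differ by only a residue or two as well, since they probably descend from one clone, and start individual tests with the most precisely measured member of each family.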